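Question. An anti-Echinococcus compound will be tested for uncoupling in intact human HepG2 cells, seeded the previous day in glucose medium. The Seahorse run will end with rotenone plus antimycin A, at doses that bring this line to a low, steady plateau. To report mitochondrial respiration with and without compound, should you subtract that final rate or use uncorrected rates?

Model answer. Subtraction treats whatever survives an inhibitor as background, and misleads when the inhibitor leaves its target process running. That is the danger in intact Echinococcus multilocularis germinal layer cells, which can, for unknown reasons, respond to uncouplers but not to this pair. Their corrected respiration approaches zero, so uncoupling is instead measured as a fractional rise and confirmed by depolarization.

Here, however, only the compound has any connection with the parasite. The cells are mammalian and reach a clear plateau, so the usual correction applies. Subtract each well's final rate from its earlier readings, then compare corrected respiration after oligomycin in compound, FCCP and vehicle wells.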